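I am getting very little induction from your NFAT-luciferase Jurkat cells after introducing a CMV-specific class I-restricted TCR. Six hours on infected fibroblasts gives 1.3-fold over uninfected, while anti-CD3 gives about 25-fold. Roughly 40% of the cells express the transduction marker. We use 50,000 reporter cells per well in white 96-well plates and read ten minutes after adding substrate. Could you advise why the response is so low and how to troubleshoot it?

The likeliest cause is too little peptide-HLA on the infected fibroblasts, compounded by Jurkat cells lacking the CD8 coreceptor. Your 25-fold anti-CD3 response shows that the reporter and detection work, but it does not test the introduced TCR.

The quickest check is to titrate cognate peptide from 10 micromolar to 10 picomolar on uninfected fibroblasts, infected fibroblasts and a cell line known to carry the restricting allele, such as T2 for HLA-A2. Include untransduced reporters as a negative control.

1. If low peptide doses work on uninfected fibroblasts, presentation during infection is limiting. CMV US2, US3, US6 and US11 suppress class I. Confirm infection by IE staining, measure surface HLA, and compare targets at 6, 24 and 48 hours. An established US2 to US11 deletion strain is the best positive control. An A2-restricted pp65 TCR may miss 48-hour targets infected with the clinical-like TB40-BAC4 yet recognize AD169, probably because AD169 supplies more pp65. This varies between labs, so if you use such a strain, run AD169 alongside it.
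2. If only high doses work on all targets, add CD8 alpha and beta to the reporters. Many class I TCRs need the coreceptor at natural antigen levels, so we would start this now.
3. If peptide fails everywhere, check surface TCR with a multimer or V-beta antibody, since the marker does not prove correct expression. Murine constant regions or knockout of the endogenous TCR reduce mispairing. Sorting the positive cells is worthwhile anyway, as the untransduced 60% contribute only background.
4. If peptide works on the reference line but not on uninfected fibroblasts, check their HLA type and change to a matched line. MRC-5 is suitable for A2.

For the next run, put your 50,000 reporters on 15,000 to 20,000 fibroblasts per well and spin briefly to bring them together. Six hours and a ten-minute substrate incubation are both reasonable. Seed a parallel clear plate so that you can check the infected monolayer is intact.

If infected targets remain weak, HLA-matched cells expressing the full antigen will test processing and recognition, while TCR-transduced primary CD8 cells are usually more sensitive for infection itself.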